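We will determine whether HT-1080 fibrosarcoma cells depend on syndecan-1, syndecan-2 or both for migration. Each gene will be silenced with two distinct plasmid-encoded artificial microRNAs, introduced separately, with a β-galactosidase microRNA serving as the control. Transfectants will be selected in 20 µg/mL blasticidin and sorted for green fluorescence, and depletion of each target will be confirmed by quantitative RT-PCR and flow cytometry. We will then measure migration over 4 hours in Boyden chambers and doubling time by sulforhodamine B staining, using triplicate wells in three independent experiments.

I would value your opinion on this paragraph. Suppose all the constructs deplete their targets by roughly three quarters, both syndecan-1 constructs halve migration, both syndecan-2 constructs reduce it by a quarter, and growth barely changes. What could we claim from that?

The main thing I would weigh is whether silencing syndecan-1 also lowers syndecan-2, since the genes are related and one could influence the other's expression. Direct cross-silencing is unlikely to occur equally with two distinct microRNA sequences. An indirect effect would be shared by both constructs, but your numbers limit what it could explain. Removing three quarters of syndecan-2 costs only a quarter of migration, so syndecan-1 constructs would have to suppress it more thoroughly than its own microRNAs do to account for a halving. That is implausible. A partial contribution would still be a consequence of losing syndecan-1, and you can check it by running both of your existing assays on every line.

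Fewer migrated cells could also reflect poorer growth or the stress of selection. However, four hours allows little division, growth barely changes, and the β-galactosidase control undergoes the same selection and sorting. Neither explanation comes close to a 25–50% reduction.

You could therefore claim that both syndecans contribute to HT-1080 migration in this assay, with little effect on proliferation, and that at comparable fractional depletion migration is more sensitive to loss of syndecan-1 (about 50%) than syndecan-2 (about 25%). The paragraph supports that as written. Because a quarter of each target remains, these figures don't tell you what complete loss would do, and establishing whether the two act independently or in one pathway would take further work, starting with a double knockdown.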